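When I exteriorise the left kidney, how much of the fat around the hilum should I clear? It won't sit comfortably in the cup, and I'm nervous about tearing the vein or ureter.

Clear very little, and leave the fat directly around the vessels and ureter, because it protects them. A kidney that won't sit is usually tethered at the poles, or the cup is in the wrong place.

1. Check the incision. It should lie directly over the kidney and be just large enough to let it through, roughly 1 cm in a mouse or 2 cm in a rat.
2. Ease the kidney out with gentle abdominal pressure and saline-moistened swabs. Hold only fat, never the kidney or pedicle.
3. Bluntly free the poles and outer border. Gently separate the upper pole from the adrenal, watching for the adrenal vein joining the left renal vein. Take care below the hilum too, where the ureter runs in fat. Keep the capsule intact.
4. Bring the cup to the kidney, adjusting its height and rolling the animal until the pedicle lies slack through the opening. Trim only fat that still catches on the rim.
5. Support the kidney with wet cotton or 1 to 2% agarose cooled to body temperature.

The kidney should stay evenly reddish brown, with brisk capillary flow. If it darkens and swells, the vein is kinked, and if it pales, the artery is compromised, so reposition straight away. If it still won't fit, use a larger cup or widen the slot.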